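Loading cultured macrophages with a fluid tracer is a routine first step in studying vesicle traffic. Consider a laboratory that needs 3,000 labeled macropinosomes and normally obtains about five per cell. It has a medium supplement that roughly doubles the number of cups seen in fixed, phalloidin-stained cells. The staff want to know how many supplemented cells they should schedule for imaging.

The quick answer of 300 cells assumes that twice the cups means twice the vesicles, and it may deliver only half the target. A fixed image records structures under construction. At steady state, their number is the initiation rate multiplied by their lifetime. Vesicle output is the initiation rate multiplied by the fraction that seal. A supplement that merely doubles cup lifetime thus doubles the stained count while leaving output unchanged.

Effect sizes must come from the stage that is needed, which here is tracer retained after washing. Until that has been measured with the supplement, divide the target by the control yield and schedule 3,000/5 = 600 cells.

Some stimuli do increase both cups and uptake, and a pilot can show whether this one does. Pulse supplemented and control cells side by side, wash them, and count filled vesicles in at least three independent preparations, treating cells as nested within preparations. A pH-insensitive tracer prevents weak acidification from concealing vesicles. Lower the cell number only by the gain demonstrated, and confirm the yield in the first working batch.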